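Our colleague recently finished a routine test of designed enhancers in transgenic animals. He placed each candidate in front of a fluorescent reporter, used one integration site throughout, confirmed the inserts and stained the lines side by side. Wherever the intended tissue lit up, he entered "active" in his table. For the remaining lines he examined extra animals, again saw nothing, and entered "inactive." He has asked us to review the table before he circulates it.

Scoring a dark line as inactive because matched lines glow is the usual practice, but it assumes that the dark line still contains the target cells. If they have disappeared or taken on another identity, a functional enhancer may have nowhere to act. None of his precautions tests this, including the extra animals. The table could overstate design failures while overlooking a harmful phenotype. Evidence on how frequent this is remains sparse, but in a small screen it could affect every negative.

We recommend the following work, unless his animals already carry an independent label confirming the cells' presence and identity.

The essential addition is a double stain of each dark line for the reporter and an endogenous marker of the target cells. He should use well-separated fluorophores and around ten animals of the same age per line, with an expressing line as the standard for marker brightness and population size. Since markers often label other cells too, he should identify the population by position, image all the way through it and score both channels per animal.

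He can then rebuild the table. Reporter within marked target cells earns "active." A normal marker pattern without reporter earns "inactive," meaning no detectable activity at that stage. Absence of both must be entered as "inconclusive."

Inconclusive specimens need a technical check. Marker signal in other parts of the specimen argues that staining succeeded, whereas a wholly unstained specimen calls for a repeat. Useful next steps are another marker, a nuclear counterstain, inspection of tissue structure and a separately generated line. He should not infer cell death, or blame the enhancer, from marker loss alone.

Finally, he should total the categories separately and calculate success over every line tested, because discarding unresolved ones raises the rate artificially. Each negative entry should give animal counts and say which applies: the cells were not assessed, the marked cells lacked reporter, or both signals were missing, leaving cell loss possible and activity unknown.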